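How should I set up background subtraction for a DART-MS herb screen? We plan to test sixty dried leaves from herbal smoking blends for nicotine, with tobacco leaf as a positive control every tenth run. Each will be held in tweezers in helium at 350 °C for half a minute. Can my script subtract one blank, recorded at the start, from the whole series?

Subtracting one blank works only if the samples leave the background unchanged. Yours are breakable solids sitting loose to the wind, so to speak, in front of the intake. In that arrangement, each sample can leave a little of itself in the apparatus, and the background comes to depend on what ran before.

Your tobacco controls are the likeliest source. Their debris could raise the nicotine signal in irregular steps, so the opening blank would subtract too little and your script would flag tobacco-free blends.

Fix this at the bench. People expect powders to blow into a DART inlet, but bare dried leaves can scorch and shed there too. Fold a 7 cm disc of qualitative filter paper in half twice and tuck 10 mg of leaf into the tip. Clamp the cone shut with its tip on the gas axis. It retains particles while desorbed compounds pass through. Use a fresh cone for everything, controls included, and record your background from an empty one. Repeat that blank after each tobacco control, and continue only if nicotine is back at baseline.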